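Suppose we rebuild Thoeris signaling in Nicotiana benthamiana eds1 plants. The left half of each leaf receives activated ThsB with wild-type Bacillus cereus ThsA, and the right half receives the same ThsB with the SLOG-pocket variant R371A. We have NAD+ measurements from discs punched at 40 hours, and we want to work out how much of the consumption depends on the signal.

Write consumption as E × (b + s), where E is enzyme abundance, b is resting activity and s is signal-induced activity. At equal E, wild type minus mutant isolates the signal's contribution only if the mutation removes s and preserves b. But SLOG apparently also restrains catalysis, so pocket damage can raise b, even lethally.

Therefore, omit ThsB and compare both proteins in these leaves at matched abundance. Lower NAD+ with R371A indicates autoactivity. To remove s while preserving b, use wild-type ThsA with catalytically dead ThsB.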